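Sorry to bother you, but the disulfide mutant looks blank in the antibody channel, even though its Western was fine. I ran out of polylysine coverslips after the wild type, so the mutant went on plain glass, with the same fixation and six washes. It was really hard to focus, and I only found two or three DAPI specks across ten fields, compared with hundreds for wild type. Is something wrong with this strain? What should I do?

Your strain is probably fine. Two or three DAPI specks means there were almost no cells to stain, and that also explains the trouble focusing. Bacteria stick poorly to plain glass, so they most likely came off during the six washes.

I'd repeat it like this:

1. Coat more coverslips. Cover clean glass with 0.01% poly-L-lysine for 15 to 30 minutes, rinse with water and air dry.
2. Prepare wild type and mutant together at the same density, with an empty vector control if you have one. Check that the pellets look similar after fixation.
3. Let the cells settle for about 30 minutes in PBS, since medium and blocking protein interfere with attachment.
4. Check for cells by phase contrast before and after washing. Add washes gently at the edge, and don't let the coverslips dry.

If you have no polylysine solution, stain in tubes, pelleting at about 4,000 g for 3 minutes between washes, then image 2 µL on a 1% agarose pad.

Only if you see plenty of DAPI-positive mutant cells without antibody signal is it time to ask whether the mutation affects surface display or antibody recognition.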